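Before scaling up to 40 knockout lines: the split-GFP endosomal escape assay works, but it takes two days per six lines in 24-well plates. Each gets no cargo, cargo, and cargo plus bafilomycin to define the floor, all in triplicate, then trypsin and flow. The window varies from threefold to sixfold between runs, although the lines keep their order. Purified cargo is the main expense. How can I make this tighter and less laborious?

I'd move to 96-well plates and put reference cells in every well. Label the parental reporter line with CellTrace Far Red, mix it 1:1 with each knockout, and seed about 15,000 to 20,000 cells in total the day before. Express each knockout's background-subtracted GFP relative to its parental neighbours. Your stable ranking suggests a shared run effect, which this should largely cancel. Swap the label once to check it's harmless.

Keep the cargo concentration but use 50 µL per well. Run two cargo wells and one no-cargo well per line, on three separate days. Reserve bafilomycin for parental controls on each plate and for confirming hits, since it currently consumes half your cargo. All 40 lines then fit on two plates, or three if you avoid the edges.

Use single-use aliquots from one cargo batch, and fix the confluence, incubation time and cytometer settings. Harvest by multichannel with 30 µL trypsin, quench with 120 µL buffer containing serum and EDTA, and acquire directly on a plate sampler. Without a sampler, automated imaging may be faster, if the signal is bright enough.

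Pilot this on six lines you've already ranked. If mixing proves fiddly, normalise to four to six parental wells per plate instead. For hits, check cargo uptake and GFP1-10 expression, because a drop in either looks like reduced escape.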